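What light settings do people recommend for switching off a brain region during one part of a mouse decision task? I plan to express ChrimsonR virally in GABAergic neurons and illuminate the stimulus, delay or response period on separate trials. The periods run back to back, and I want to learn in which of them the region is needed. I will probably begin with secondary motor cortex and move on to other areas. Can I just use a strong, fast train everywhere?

Set the rate for each region, using the slowest train that silences it fully. In secondary motor cortex, a mere 10 Hz completely suppresses neighboring neurons, and going faster leaves them inhibited after the light ends. If that inhibition reaches your next period, you could assign a deficit to the wrong part of the task. Slow circuit recovery and prolonged opsin-driven firing of the GABAergic cells are both untested explanations.

For awake Vgat-IRES-Cre mice with high-titer virus and 200 µm fibers, the recipe is as follows.

1. Wait at least two months for expression.
2. Use 2 ms pulses of 635 nm light at 2 mW, measured at the patch cable tip.
3. Pulse at 10 Hz in secondary motor cortex. In the lateral superior colliculus, pulse at 20 Hz, since slower trains only partly silence it.

Those numbers are established for firing near the fiber. For another region, another opsin, weaker or transgenic expression, light through the skull or distant cells, find your own rate.

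1. Record with an optrode in awake animals whose expression matches your behavioral cohort.
2. Interleave no-light trials with trains at 5, 10, 20 and 40 Hz, each as long as your task period. Collect about 20 of each, allowing full recovery between trials.
3. Drop cells that the light excites, because their spikes hide the suppression.
4. Compare firing during and after each train with no-light firing. This reveals whether inhibition lingers, though not why.
5. Lower the rate if inhibition lingers, and raise it if spikes return between pulses. If no rate avoids both, change power or pulse width.

A fast train is right where slower ones let spikes through and firing recovers promptly afterward. For your first experiment, if the preparation matches the one above, start at 10 Hz.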